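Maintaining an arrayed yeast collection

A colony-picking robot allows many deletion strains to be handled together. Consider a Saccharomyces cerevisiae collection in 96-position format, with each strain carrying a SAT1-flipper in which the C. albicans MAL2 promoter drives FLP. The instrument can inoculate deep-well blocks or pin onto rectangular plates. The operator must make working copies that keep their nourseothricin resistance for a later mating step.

Set the robot to pin onto YPD agar containing 10 or 75 µg/mL nourseothricin, choosing a level that suppresses a parental control. Incubate at 28–30 °C and make subsequent copies from plate to plate. Although deep-well cultures are convenient, yeast bearing this cassette multiplies poorly in selective liquid, so valid strains may appear as failed wells. Filling the blocks with drug-free medium risks mixed populations, because glucose does not fully prevent FLP expression and marker excision. Keep the collection on selective agar for as long as the marker is needed.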